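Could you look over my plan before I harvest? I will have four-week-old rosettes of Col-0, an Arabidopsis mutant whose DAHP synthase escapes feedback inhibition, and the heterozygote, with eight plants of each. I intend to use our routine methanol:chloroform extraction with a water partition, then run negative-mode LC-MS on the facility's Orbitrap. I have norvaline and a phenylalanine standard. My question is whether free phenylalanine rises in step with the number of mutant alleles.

Change the partition and the resuspension before you start. Deregulating that enzyme raises arogenate about a hundredfold. Arogenate is sensitive to acid and heat, and your routine preparation turns about half of it into phenylalanine, which can make such leaves read up to six times too high. The error follows each plant's ratio of arogenate to phenylalanine, so it could distort the very trend you want. Even Col-0 is not automatically exempt, and a good spike recovery would tell you nothing about it.

Keep the tubes on ice and do every spin at 4 °C. Give 30–40 mg of frozen powder an hour in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline, then spin. Move 175 µL of supernatant to a new tube, and add 75 µL of chloroform and 135 µL of 1% 2-amino-2-methyl-1-propanol, pH 10. Vortex, spin again and freeze-dry 250 µL of the top layer. Take it up in 100 µL of 80% methanol with 1 mM NaOH. Use both the buffer and the NaOH, since it is the combination that holds conversion to 1–5%.

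Ask the facility for a PEEK-lined zwitterionic HILIC column and an acetonitrile/water gradient with 5 mM ammonium acetate and 0.2% acetic acid, plus 5 µM medronic acid in the aqueous solvent. Expect two peaks at m/z 164.071. The later one comes from arogenate, which gives phenylalanine ions after leaving the column. Fragment spectra won't distinguish them, so pick the peak that matches your standard's retention time, normalise to norvaline and tissue weight, and calibrate as usual.

Since these lines are new to you, also take a second portion of the Col-0 and homozygote extracts through with water and no NaOH. Higher phenylalanine there, with matching tyrosine and tryptophan, means that any older values need rechecking. Test your allele trend on the alkaline preparations of all three genotypes.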